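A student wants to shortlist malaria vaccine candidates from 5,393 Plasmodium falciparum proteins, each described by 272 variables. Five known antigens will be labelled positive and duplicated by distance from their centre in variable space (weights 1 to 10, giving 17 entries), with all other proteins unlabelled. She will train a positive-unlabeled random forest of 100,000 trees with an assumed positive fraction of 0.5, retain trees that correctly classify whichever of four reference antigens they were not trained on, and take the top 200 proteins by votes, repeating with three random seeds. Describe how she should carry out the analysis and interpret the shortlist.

The votes measure resemblance to the labelled entries. With weights running from 1 to 10 and totalling 17, one antigen supplies ten entries, or 59% of the positive set. Among 272 variables, many will distinguish that protein for reasons unrelated to protection, such as length or composition, and proteins sharing those quirks will score well. This imbalance is large enough to reshape the shortlist.

The planned checks offer little protection. Under ordinary bootstrapping, a protein with ten copies enters almost every tree, so filtering on omitted reference antigens cannot be relied on to remove its influence. With 100,000 trees, three seeds should agree closely. Even if the variables held no information about protective antigens, a reproducible top 200 would appear.

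As planned, the list will probably depend heavily on the most duplicated antigen. She should add more validated antigens, ideally dozens, and compare equal with distance-based weights. She should then unlabel each antigen in turn, removing all its copies and any role in tree filtering, recompute the weights, retrain, and record its rank and the top-200 overlap. Candidates that persist deserve checks of surface exposure, stage expression and conservation. Votes remain similarity rankings rather than probabilities, especially with an assumed positive fraction of 0.5.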